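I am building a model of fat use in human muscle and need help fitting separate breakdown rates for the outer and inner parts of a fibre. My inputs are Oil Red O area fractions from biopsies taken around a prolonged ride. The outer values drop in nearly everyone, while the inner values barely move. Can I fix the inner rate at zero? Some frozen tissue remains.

Do not fix it at zero yet. Oil Red O overweights the fibre edge and can miss central depletion, so your model could turn a staining bias into a rate constant. Agreement among participants cannot exclude this.

Stain the remaining tissue with BODIPY 493/503, calculate 100 × stained area / region area for each compartment, and test the region-by-time interaction. Fit your rates to those values. Evidence on the dyes is limited, so check decisive differences by electron microscopy. Until then, model whole-fibre change and leave the regional rates unresolved.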